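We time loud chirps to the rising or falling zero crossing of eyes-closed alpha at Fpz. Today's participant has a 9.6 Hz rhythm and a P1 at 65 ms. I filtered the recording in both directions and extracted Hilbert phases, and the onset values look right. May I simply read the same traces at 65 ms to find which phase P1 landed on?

EEG filtered in both directions contains future activity at every sample. Your conditions could therefore nearly coincide at P1, probably through backward leakage of the later evoked response. Good onset values cannot exclude this, and it would not indicate bad triggering.

Go back to raw segments that stop at 65 ms. Take their FFT, drop negative frequencies, double positive ones, and multiply by a causal 7.2 to 12 Hz filter's complex response. Invert and keep the endpoint angle. Expect nearly opposite means, which mostly reflect alpha's course before the chirp.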